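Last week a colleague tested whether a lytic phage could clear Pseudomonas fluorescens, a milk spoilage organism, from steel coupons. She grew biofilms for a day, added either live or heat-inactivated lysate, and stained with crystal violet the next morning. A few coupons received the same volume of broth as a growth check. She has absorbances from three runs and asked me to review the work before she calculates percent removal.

Most people would first divide the live-phage readings by the heated-lysate readings, since both additions came from one tube. However, heated lysate can itself increase biofilm. That inflates the denominator, exaggerating removal and hiding any stimulation. If it raised staining by a quarter, a phage that did nothing would seem to remove a fifth.

My recommendation is to make her broth coupons the baseline. Within each run, she should subtract the blank and average the live (P), heated (H), and broth (U) readings. The live-lysate effect is 100 × (P − U) / U, with negative values meaning less biofilm. Heated lysate is a separate treatment, reported alongside it as 100 × (H − U) / U.

Laboratories have had mixed results with heated stocks, so she should check H/U on her own coupons. Only a ratio near one makes the two baselines interchangeable. Her conclusion should also refer to the whole lysate, because crediting the particles alone would require purified phage or a phage-free lysate control.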